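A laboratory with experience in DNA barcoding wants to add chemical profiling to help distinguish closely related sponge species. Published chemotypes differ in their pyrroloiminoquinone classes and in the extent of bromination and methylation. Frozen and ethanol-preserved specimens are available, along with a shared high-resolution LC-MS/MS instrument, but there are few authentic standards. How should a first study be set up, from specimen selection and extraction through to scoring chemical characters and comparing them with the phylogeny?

Start by testing whether chemistry varies more between species than within them.

1. Choose at least five barcoded, vouchered specimens per species across sites. Use frozen tissue, since ethanol leaches alkaloids. Analyze ethanol specimens and their preservative separately.
2. Extract 50 mg of freeze-dried tissue twice with 1 mL methanol.
3. Run randomized, positive mode C18 LC-MS/MS (5 to 95% acetonitrile, 0.1% formic acid, 20 minutes), with blanks and pooled controls.
4. Group features using MZmine and GNPS. A previously characterized extract helps anchor putative annotations.
5. Score class presence, relative abundance and bromine counts from isotope patterns. Score putative methylation within each class from reference spectra or CH2 shifts in both precursor and core fragments. CH3 and CH4 losses don't establish it, since unmethylated pyrroloiminoquinones can give both, apparently by core rearrangement.
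6. Test species differences by PERMANOVA, accounting for site, and map consistent characters onto a 28S plus COI tree, since COI alone often misses close sponge species.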